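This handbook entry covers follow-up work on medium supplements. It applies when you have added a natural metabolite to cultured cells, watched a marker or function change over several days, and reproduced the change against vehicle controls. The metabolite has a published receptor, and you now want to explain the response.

1. Measure downstream products before testing receptors, because cells may make the active molecule. Macrophages, for example, turn kynurenine into quinolinate, which raises CD206.
2. Run vehicle, precursor and equimolar product, each with and without a block of the converting enzyme. This comparison separates their activities.
3. Verify that product formation falls, since a failed block proves nothing.
4. Credit conversion if the precursor stops working while the product still works. If the precursor remains active, investigate direct signaling or another metabolic branch.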